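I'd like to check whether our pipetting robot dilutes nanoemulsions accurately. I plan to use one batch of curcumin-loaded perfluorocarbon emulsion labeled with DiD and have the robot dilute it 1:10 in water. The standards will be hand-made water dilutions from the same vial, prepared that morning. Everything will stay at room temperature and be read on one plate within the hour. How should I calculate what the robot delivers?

An ordinary standard curve will do. Curcumin becomes a concern when loaded and drug-free DiD emulsions are assumed to be equally bright, because the loaded one can be dimmer, on admittedly modest evidence. Your samples and standards come from the same vial and share their diluent and handling, so any dimming is already built into the curve.

Mix the vial gently, then use calibrated pipettes to prepare standards that bracket the target, such as 1:4, 1:8, 1:16 and 1:32. Plate equal volumes of standards, robot dilutions and water blanks in triplicate, and read them at one gain.

Subtract the blank and plot the standards' signal against their fraction of stock emulsion. Confirm that the response is linear around your target, fit a line, and calculate each robot sample's fraction as (signal − intercept) / slope. Compare the mean with 0.100 for accuracy, and use the spread among independent robot dilutions for precision. Keep your DiD batch and run the plate as planned.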